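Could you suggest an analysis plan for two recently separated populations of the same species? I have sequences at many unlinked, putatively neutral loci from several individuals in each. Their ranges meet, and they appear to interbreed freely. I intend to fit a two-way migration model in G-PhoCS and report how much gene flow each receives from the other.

Budget for a minimum of three chains with separate seeds. Free interbreeding could put you above about one effective migrant per generation, where repeat fits may disagree on both amount and direction. Such thorough mixing probably erases most directional information, even when an individual posterior looks sharp.

Within each chain, obtain Nm(A to B) by multiplying the mutation-scaled rate M(A to B) by θ(B), the recipient's mutation-scaled size, and dividing by four. Repeat for B to A.

If both values stay below about 1 and the chains agree, publish them with directions and credible intervals.

If either is higher, neither should be taken at face value. Display the chains individually, without combining conflicting ones, and confirm extensive exchange through FST or ancestry tracts. Your default finding is then high gene flow of undetermined direction and exact size.

Going further requires consistent chains plus successful simulations. Mimic your sizes, divergence and sampling, impose one-way and balanced migration at Nm of 0.01, 0.1, 1, 2 and 10, and verify that repeated fits with your settings recover what you imposed.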